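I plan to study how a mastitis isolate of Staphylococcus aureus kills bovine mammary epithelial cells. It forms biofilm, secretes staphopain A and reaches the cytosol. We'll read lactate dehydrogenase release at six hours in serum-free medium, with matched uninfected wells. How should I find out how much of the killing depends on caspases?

Serum background is the usual worry with that assay, but your medium removes it.

The harder matter is that your wells contain proteases from two organisms. If you measure one enzyme's share by blocking it, anything else that the blocker stops gets added to that share. Binding assays meet this with peptide-tagged antibody fragments: unlabelled competitor can remove signal even from cells lacking the receptor, possibly by displacing nonspecific contacts, and so inflate "specific" binding.

Your obvious blocker, Z-VAD-fmk, could inflate the caspase share. It also inhibits purified staphopain A, which itself promotes apoptosis-like epithelial death. How much that matters inside bovine cells is unknown, and bacterial counts won't tell you, since invasion and early growth don't need the enzyme.

I would therefore rest the answer on caspase knockouts, with imaging to see whether activation precedes membrane rupture. If you use the drug too, compare it with vehicle in wild-type, staphopain-deficient and complemented infections, sampling until the mutant causes measurable lysis. Protection that persists in the mutant implies another target. If it disappears, the drug could be hitting either staphopain or caspases downstream of it, which the knockouts should help you separate.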